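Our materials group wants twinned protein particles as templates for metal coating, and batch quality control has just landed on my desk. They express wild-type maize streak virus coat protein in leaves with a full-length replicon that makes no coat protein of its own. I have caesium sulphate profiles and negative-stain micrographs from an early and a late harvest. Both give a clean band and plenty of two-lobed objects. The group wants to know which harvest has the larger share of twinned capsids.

Two-lobed objects arise in two ways when coat protein is expressed separately from full-length DNA. Two incomplete shells can fuse into a true geminate, or two complete isometric shells can sit together as a double, probably tethered by shared DNA. Even wild-type protein makes both. Doubles need no geminate interface, so a protein wholly unable to build one could still fill a grid with pairs. They also band like geminates, since density mostly follows the protein-to-DNA ratio. If I rank harvests by pairs, I may simply pick the one richer in doubles.

What matters most is the place where the lobes meet. I will accept only a straight boundary running right across the particle as geminate.

First, I will confirm that both harvests were purified and stained alike. Doubles seem to split easily, so rougher treatment could shift the counts. My benchmark should be wild type from this expression system, because naturally produced virions are nearly all geminate.

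Second, I will choose reference images of each class and have a colleague hide the sample labels.

Third, I will tally straight-junction particles as G, pairs with two rounded outlines as D, and singles as I. Uncertain objects get their own column.

Fourth, I will rank the harvests by G/(G + D + I), and also give G/(G + D) to show how many pairs are really fused. Should a harvest have no geminates among n particles, its 95% upper limit is roughly 3/n.

Fifth, I will compare two-dimensional class averages with a known geminate structure wherever boundaries are blurred. That is also my check on a counting scheme that has not been validated. These particles tend to lie flat in stain, so a three-dimensional answer may take cryo-EM.

For a begomovirus I would add a half-length DNA comparison, but a mastrevirus protein may give nothing recoverable that way. Until the junctions are scored, both batch records will read "paired particles".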